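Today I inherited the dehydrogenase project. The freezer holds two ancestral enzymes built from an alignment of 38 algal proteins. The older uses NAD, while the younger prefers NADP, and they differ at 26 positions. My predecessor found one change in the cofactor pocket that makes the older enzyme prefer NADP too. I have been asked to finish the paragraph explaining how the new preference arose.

I was about to write that this change caused the switch, but I would be treating its timing as an observation. The mutant tells me what the residue can do. Its age comes entirely from those 38 proteins. If several algal groups picked it up later, the reconstruction could have pooled their gains into one early event.

So my first job is to collect all the homologs I can use, including transcriptome data, close outgroups and the early side branches of every group. Then I will rerun the tree and ancestors and make a fresh list of differences.

Finding the same cofactor preferences again would not settle anything, since different sequences can behave alike. I need the site's posteriors at both nodes, its number of origins, and a placement that holds as I add sequences.

If it moves to younger branches, I will test the revised pocket candidates, singly and together, including weaker ones. If it stays and works in the rebuilt ancestor, I can call it the likely cause. For now my draft will say, "This substitution is sufficient in the reconstructed background, and its timing depends on current sampling."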